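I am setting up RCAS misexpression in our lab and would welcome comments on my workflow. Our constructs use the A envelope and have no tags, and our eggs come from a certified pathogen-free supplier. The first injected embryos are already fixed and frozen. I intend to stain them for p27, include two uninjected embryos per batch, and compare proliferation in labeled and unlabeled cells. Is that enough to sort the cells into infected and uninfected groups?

I would change the marker, because p27 may put uninfected cells in your infected group. Many certified embryos produce Gag from subgroup E proviruses in their genome, often in convincing clone-shaped patches. One embryo may do so while its batchmates do not, which defeats your two controls. Genomic PCR will not sort them either, since nearly all carry the p27 region.

Classify cells by subgroup A envelope instead. Apply A-specific chicken antiserum to fixed cryosections overnight at 4°C, beginning at 1:5000, followed by fluorescent anti-chicken IgY. This reagent rests on limited unpublished experience, so first confirm that it labels infected tissue and leaves uninjected tissue blank, ideally including Gag-positive areas. Run the secondary alone too. Your fallback is an in situ probe for the A-specific parts of gp85. Verify transgene expression independently.

To learn about your egg supply, stain roughly every fifth section from uninjected embryos for Gag. With prevalence p, a sample of n misses it with probability (1−p)^n, or about 4% for eight embryos at one-third prevalence. Even a clean screen cannot clear an individual injected embryo.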